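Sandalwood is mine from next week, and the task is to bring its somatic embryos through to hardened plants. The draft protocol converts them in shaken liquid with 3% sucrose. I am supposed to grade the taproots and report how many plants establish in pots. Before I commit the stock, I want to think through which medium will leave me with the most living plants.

The conversion sugar deserves attention. In black pepper, 3% sucrose gives weak taproots and about half the plants die in hardening, while 3% glucose gives strong roots and nearly all live. Whether sandalwood responds likewise is unsettled, so I cannot assume either sugar is better. I will divide one embryo batch between the two at 3%, with at least three flasks each, score roots and glassiness at 30 days, and pot both groups directly. A pepper-like response would show as more hardened plants from glucose, and on that result alone I will replace sucrose in the protocol.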